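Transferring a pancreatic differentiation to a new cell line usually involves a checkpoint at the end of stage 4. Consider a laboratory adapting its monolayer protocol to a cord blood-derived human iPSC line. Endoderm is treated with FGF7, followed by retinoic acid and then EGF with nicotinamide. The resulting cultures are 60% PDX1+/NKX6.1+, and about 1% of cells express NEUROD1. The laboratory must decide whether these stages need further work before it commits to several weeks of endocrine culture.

When a protocol omits BMP inhibition, the checkpoint should include CDX2 measured within the progenitors. Pancreatic and intestinal markers can occupy the same cells, and such cultures may produce scarcely any beta-like cells despite high double-positivity and little premature differentiation.

The three proteins are stained together, with definitive endoderm defining background. CDX2 is plotted against NKX6.1, and the following quantity is calculated:

Co-expressing share = PDX1+/NKX6.1+/CDX2+ cells ÷ all PDX1+/NKX6.1+ cells

CDX2 outside this population is compatible with good yield. Acceptable shares must be calibrated against final output for each line.

A high share is first addressed with 50 ng/mL Noggin from the start of stage 2 to the end of stage 4. The treatment should both reduce CDX2 and preserve progenitors, which shorter courses may fail to do. Its evidence base is narrow, and lines vary.

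An improved profile only qualifies a condition for testing. LDN193189 at 100 nM in stage 2 alone can produce the same profile with no endocrine gain. A change is accepted when it raises C-peptide+/NKX6.1+ yield over the original protocol under the same induction.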